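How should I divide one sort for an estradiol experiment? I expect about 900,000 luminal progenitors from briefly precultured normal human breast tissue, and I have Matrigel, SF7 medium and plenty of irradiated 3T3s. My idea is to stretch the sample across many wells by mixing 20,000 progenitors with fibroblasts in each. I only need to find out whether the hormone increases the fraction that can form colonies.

Keep the 3T3s out of your main treatment gels, and spend the cells on fewer, denser wells. Fibroblast feeders bring the colony-forming fraction to nearly twice its baseline without hormone, after which estradiol gives just a modest bump. With dense progenitors alone, estradiol itself gives about a doubling.

Use 50,000 cells per 96-well gel, made from 50 µL of growth factor-reduced Matrigel. Both gel and medium should lack phenol red. After seven days in SF7 plus 100 µg/mL bovine pituitary extract, switch to SF7 with 10 nM estradiol or ethanol for another seven. Then dissociate, replate on your 3T3s, and divide colonies by epithelial cells plated.

Not every lab sees the same thing, so duplicate both arms with 200,000 feeders added to the same 50,000 progenitors. If vehicle values climb and the fold change shrinks, you have masking. For an expression check, a reasonable first attempt is PGR, GREB1, H19 and ESR1 at 24 hours, since PGR and TFF1 alone can miss a response. Allocate cells to the dense, progenitor-only wells first.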